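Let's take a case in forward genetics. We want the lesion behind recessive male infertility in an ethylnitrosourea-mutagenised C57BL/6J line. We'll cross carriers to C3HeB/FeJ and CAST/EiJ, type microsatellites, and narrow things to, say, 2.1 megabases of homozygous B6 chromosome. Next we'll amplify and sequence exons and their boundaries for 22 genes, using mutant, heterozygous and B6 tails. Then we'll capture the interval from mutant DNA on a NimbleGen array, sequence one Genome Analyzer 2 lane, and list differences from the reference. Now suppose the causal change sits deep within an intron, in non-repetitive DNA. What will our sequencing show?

Exon sequencing reports only bases within its amplicons, so a deep intronic change will be invisible. Capture reports whatever hybridises to probes across the interval, including introns. A coverage gap could hide the lesion, but gaps mainly affect masked repeats or extreme base composition. This site is non-repetitive, and one lane over 2.1 megabases should give roughly tens-fold coverage or more, enough for a homozygous substitution.

Sequencing errors or pre-existing strain differences could produce calls even without an induced lesion. However, errors rarely appear in nearly all independent reads on both strands, and the reference is itself C57BL/6J, so colony differences should be few. Incidental induced changes, at roughly one per megabase or fewer, would also leave a short list.

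The exon screen should therefore show no causal change in the 22 genes, while capture should reveal the intronic lesion as a homozygous difference, probably a single-base substitution, alone or among a handful of candidates. Sanger sequencing should confirm that it is homozygous in mutants, heterozygous in carriers and absent from parental B6. Establishing causality then requires segregation and functional evidence, starting with testis RNA to look for altered splicing or expression.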